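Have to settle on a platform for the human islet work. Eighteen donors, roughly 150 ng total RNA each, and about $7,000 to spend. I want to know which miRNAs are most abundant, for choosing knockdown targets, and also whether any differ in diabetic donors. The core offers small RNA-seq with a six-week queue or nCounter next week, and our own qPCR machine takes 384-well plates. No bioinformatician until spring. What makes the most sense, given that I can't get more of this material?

I'd wait for small RNA-seq, which uses less RNA and should fit your budget. nCounter typically takes 100 ng, and its probe efficiencies vary too much to rank abundance reliably.

1. Submit about 30 ng per donor for a low-input kit with randomized adapters, which reduce ligation bias. Pilot it on expendable RNA first.
2. Prepare all eighteen together, aiming for 10 million reads each.
3. Ask the core for counts and a DESeq2 comparison, or use the sRNAtoolbox web server. Expect to detect only large diabetes effects.
4. Keep the remainder in aliquots at -80°C, and confirm your top ten candidates by qPCR against synthetic standard curves before ordering inhibitors.

If you can't wait, run a focused 384-well qPCR panel on about 20 ng per donor, accepting narrower coverage.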